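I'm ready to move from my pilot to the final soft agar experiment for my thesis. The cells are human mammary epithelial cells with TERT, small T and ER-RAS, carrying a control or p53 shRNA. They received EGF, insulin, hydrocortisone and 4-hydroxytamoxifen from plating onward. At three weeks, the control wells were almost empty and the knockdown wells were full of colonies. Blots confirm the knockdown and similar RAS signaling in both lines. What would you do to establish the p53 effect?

Keep your protocol. Complete medium causes trouble when its EGF, insulin and hydrocortisone let p53-intact cells form so many colonies that knockdown cannot stand out. That is when withholding them for the first three days is useful. Your controls are already almost empty with all three present, so there is no background to remove, and withdrawal would only add another stress to interpret.

1. Run at least three independent experiments, seeding equal numbers of viable single cells from each line.
2. Use complete medium in the agar and overlay, with inducer from day 0. Add uninduced wells to test whether the colonies require RAS.
3. Feed identical volumes every two to three days, renewing the inducer where appropriate.
4. Count at three weeks, blind to the labels, using a size threshold chosen beforehand.
5. Average the replicate wells within each experiment and compare the lines across experiments.

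A second p53 hairpin would help exclude off-target effects. If the pattern holds, report that p53 knockdown promotes anchorage-independent colony formation in these cells in complete medium.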